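Does a reporter mean the same thing wherever it glows? The G42 mouse line marks fast-spiking neurons in neocortex, but a slower-firing population in piriform cortex, so borrowed expectations overestimate firing rates. What a label selects can change with its surroundings.

**Exercise.**

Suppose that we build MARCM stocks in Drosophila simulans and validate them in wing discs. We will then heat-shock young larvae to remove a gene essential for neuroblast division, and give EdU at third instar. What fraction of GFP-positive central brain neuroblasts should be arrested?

**Solution.** The label is being validated in one tissue and trusted in another, where it may select additional cells. Wing disc stands for neocortex and brain for piriform cortex, although here the doubt concerns genotype. Green neuroblasts that kept the gene would divide, so arrest may fall short of 100%, falsely suggesting a backup pathway.

In D. melanogaster, central brain neuroblasts often silence intact tub-GAL80 heritably, yielding green heterozygous lineages, while wing discs rarely do. In D. simulans this is only a suspicion. Test it by counting brain clones in unshocked siblings and in heat-shocked larvae lacking FLP, since leaky FLP makes real recombinants. Then stain induced brains for the gene product, and calculate the arrested fraction among clones that lack it.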